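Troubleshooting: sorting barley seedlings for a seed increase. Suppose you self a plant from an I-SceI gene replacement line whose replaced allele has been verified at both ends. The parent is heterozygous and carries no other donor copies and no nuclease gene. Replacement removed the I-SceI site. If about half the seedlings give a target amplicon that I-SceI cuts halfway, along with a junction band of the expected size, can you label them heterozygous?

Yes. This pattern misleads in primary barley transformants whose homozygous artificial I-SceI target shares its promoter with the donor. There, the junction can come from recombined donor integrated elsewhere or can fail to be inherited, so digestion-resistant plants take priority.

Your seedlings descend from a verified parent with no stray donor and no nuclease. Their junction can only come from the inherited replacement, and the cut fraction represents the original allele. Check that the starting-line control digests completely, then label the half-cut, junction-positive seedlings as heterozygotes.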